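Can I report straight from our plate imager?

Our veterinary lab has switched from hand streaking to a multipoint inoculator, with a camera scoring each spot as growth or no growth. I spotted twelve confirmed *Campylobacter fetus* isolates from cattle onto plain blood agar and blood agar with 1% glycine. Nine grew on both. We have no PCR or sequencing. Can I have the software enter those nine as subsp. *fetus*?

**Best answer:** Subsp. *venerealis* can tolerate up to 1.1% glycine, so either subspecies can produce a real spot at 1%, however you read it. Your rule could hide notifiable bovine genital campylobacteriosis. Have the software require clear growth **above 1.1%**.

Pour duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), counting blood in the volume. Spot McFarland 1 suspensions, incubate microaerobically at 36–37°C for about three days, and store each isolate's highest concentration with growth.

That spacing is unvalidated and the cutoff has limited support, so check your instrument and agar with genetically typed *fetus*, classical *venerealis* and biovar intermedius controls. All must grow without glycine, and only *fetus* above 1.1%.

Add fields for H2S in cysteine medium and selenite reduction. Two positives mean presumptive *fetus* if the isolate clears the cutoff, and *venerealis* biovar intermedius if it does not. Two negatives without growth above 1.1% suggest classical *venerealis*. Repeat anything else, and send out suspected *venerealis* and breeding certification cases for genetic confirmation. Meanwhile, enter your nine as "subspecies undetermined; *venerealis* not excluded."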